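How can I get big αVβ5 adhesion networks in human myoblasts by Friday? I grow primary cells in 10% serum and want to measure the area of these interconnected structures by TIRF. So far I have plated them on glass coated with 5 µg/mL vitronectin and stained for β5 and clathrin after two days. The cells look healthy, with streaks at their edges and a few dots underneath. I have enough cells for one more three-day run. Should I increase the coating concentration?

**Best answer:** Try fibrillar collagen I. Vitronectin binds αVβ5, but in serum-grown mouse C2C12 myoblasts it takes around ten days to give large networks, whereas collagen takes one to three. That advantage rests on representative images and may not carry over to human cells, so run both coatings and score the fraction of cells with networks at 24, 48 and 72 hours.

On ice, mix eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving about 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Spin at 9,000 g for 3 minutes at 4 °C. Spread it very thinly on cold coverslips, since TIRF reaches only 100–200 nm. Leave them on ice for 5 minutes, polymerize for 30 minutes at 37 °C in 5% CO₂, and seed while wet.

Change your stain as well. Your streaks are probably focal adhesions, so look for β5 with stonin1 and without paxillin. Outline that signal and measure clathrin separately, because most network area lacks it.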